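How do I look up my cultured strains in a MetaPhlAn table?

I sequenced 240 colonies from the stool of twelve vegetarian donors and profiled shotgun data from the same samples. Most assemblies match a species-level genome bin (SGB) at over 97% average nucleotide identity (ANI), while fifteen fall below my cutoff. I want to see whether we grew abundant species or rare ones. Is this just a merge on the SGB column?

There is one step to do first. MetaPhlAn identifies organisms by markers and may file all of a bin's isolates under another SGB. Neither high ANI nor using the correct database rules this out.

With only 240 genomes, test them all. Make a simulated read set for each and feed it through MetaPhlAn, configured identically to your stool run. Wherever a bin consistently comes back under another identifier, use that identifier. Settle inconsistent bins isolate by isolate. Your fifteen unmatched assemblies can take the profiler's answer too, so discard only those that neither approach places. Then merge.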